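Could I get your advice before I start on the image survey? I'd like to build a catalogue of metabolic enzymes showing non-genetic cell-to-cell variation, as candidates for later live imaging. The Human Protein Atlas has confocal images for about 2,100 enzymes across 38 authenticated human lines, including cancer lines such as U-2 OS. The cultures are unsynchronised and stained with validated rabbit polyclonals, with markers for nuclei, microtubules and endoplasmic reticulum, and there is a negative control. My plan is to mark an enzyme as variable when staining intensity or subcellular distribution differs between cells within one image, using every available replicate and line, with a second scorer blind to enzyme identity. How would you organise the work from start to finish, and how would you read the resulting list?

Cells within one image share fixation, antibody incubation and acquisition settings, so most technical differences really do cancel. Focal height and illumination do not, and a rounded cell can look quite different from a flat neighbour. These effects could decide borderline calls, but your reference channels should expose them, and they will rarely explain strong differences between similarly shaped cells.

Neighbours may also differ genetically, since cancer lines contain subclones. To dominate your list, though, subclones would need to alter many individual enzymes visibly and be intermingled within small fields. A typical single-copy change shifts expression by roughly 1.5-fold or less in a gain, and up to twofold in a loss, and seldom relocates a protein. Nearby cells are also often relatives. Subclones may explain occasional hits, but are unlikely to explain patterns recurring in unrelated lines.

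I would go ahead. Compile the images by enzyme, antibody and line, and agree scoring criteria on a pilot set. Exclude dying, saturated and out-of-focus cells and signals near the negative control. Score intensity and localisation separately, flag mitotic cells and reconcile disagreements. Record variable images as a fraction of those examined, so that heavily imaged enzymes gain no advantage, then rank by effect size and recurrence across replicates, lines and independent antibodies.

Read the list as credible candidates for mostly non-genetic variation, including cell-cycle and local-environment effects. Absence from it does not establish uniformity, and snapshots cannot distinguish fluctuating from persistent states. Tag the best candidates endogenously and image single-cell-derived clones, where re-emerging variation would confirm a non-genetic origin.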